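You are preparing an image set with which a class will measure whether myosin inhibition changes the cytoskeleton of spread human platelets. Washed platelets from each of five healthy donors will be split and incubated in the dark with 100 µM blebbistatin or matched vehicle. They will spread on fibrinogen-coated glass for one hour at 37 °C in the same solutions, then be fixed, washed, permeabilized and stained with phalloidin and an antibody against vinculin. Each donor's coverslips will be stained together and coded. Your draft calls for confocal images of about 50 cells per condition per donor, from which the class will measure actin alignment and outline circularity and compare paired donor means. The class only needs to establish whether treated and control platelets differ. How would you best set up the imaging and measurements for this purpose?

A spread platelet is only several micrometers across, so I have to consider whether confocal resolution is enough. At roughly 250 nm it cannot separate individual actin filaments, but it can show the cell outline and the major bundles. Those are the structures that myosin tension helps organize, and they are what circularity and alignment describe. Super-resolution would reveal finer changes, at a cost in time and cell numbers that a simple comparison does not justify.

Blebbistatin is inactivated by blue light and becomes phototoxic under it, which would matter greatly for live imaging. My cells are treated in the dark and fixed before any laser reaches them. The drug also fluoresces and is poorly soluble at 100 µM, but washing and permeabilization should remove most of it, and an occasional crystal is unlikely to pass for a phalloidin-stained platelet. Limited solubility makes the exact dose uncertain, though the class is not estimating potency.

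Could the comparison itself create a difference? Splitting each donor's platelets controls for variation between people, matched vehicle controls for the solvent, and staining together limits batch effects. Coding keeps expectations out of field selection and outlining. Treatment might change spreading as well as internal organization, but that would still be a real difference between the conditions.

Fifty cells should estimate each donor's mean reasonably well, and comparing paired means correctly treats the sample size as five. More cells would add little once variation between donors dominates. Five pairs can reveal a large, consistent effect, although they could miss a subtle one. I expect less aligned actin after myosin inhibition, and I am less sure how much circularity will move.

I will keep the draft, collecting about 50 cells per condition per donor with a high-aperture oil objective focused at the adherent surface. I will hold the acquisition settings and segmentation rules constant across each donor's coded coverslips. The class can then measure alignment and circularity, plot the five paired differences for each, and report their mean with a confidence interval.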